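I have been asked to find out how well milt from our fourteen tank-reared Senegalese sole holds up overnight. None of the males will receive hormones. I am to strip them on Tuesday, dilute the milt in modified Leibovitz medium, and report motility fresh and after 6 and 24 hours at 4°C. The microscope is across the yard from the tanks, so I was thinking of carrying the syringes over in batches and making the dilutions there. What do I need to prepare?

The walk across the yard is the part I have to rethink. Cultured sole milt that goes into a dry syringe and is diluted a few minutes later has lower motility than milt drawn straight into extender, and fewer of those samples have any moving sperm after 6 or 24 hours. I would be reporting poor storage life that was partly my own doing. Undiluted urine probably sets the sperm off early, but even clean-looking milt gets no waiting time from me, because dry handling or stray seawater could be the cause instead.

So the medium comes to the tanks, already inside the syringes.

First, I will load each labelled 1 ml syringe with 200 µl of modified Leibovitz. I will ask for a few spare males, since some will give too little usable milt.

Next, I will anaesthetize a male in 60 mg/l MS-222, gently massage the testes, and press along the sperm ducts towards the pore. I will draw 50 µl of milt directly into the medium, making one part to four. Urine is almost unavoidable in sole, so I will let it come along. The syringe then goes over ice.

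At the microscope I will activate 1 µl with 19 µl of seawater and score it immediately, because the sperm swim only briefly. Samples with little or no movement get noted and rejected. In those that move, I expect roughly a third of the sperm to be motile.

The accepted samples stay at 4°C, and I will activate fresh aliquots at 6 and 24 hours. Motility falls within 6 hours even with this handling. Any sample that stops moving stays in my table as a zero.

On Tuesday I will fill all the syringes before netting the first fish, and carry over batches small enough to score within about 30 minutes of stripping.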